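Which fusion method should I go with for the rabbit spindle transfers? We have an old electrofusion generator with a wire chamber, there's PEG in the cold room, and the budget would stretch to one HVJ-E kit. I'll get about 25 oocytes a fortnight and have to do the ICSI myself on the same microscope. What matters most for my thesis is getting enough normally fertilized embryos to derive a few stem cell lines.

I'd buy the HVJ-E kit. Electrofusion can activate oocytes before ICSI, costing you the normally fertilized embryos you need. HVJ-E lowers this risk and adds little microscope time. It is best established in monkey, human and mouse eggs, so pilot it in rabbit.

1. Reconstitute it on ice as directed and freeze single-use aliquots of a few microlitres at minus 80°C. One kit should cover many sessions.
2. Use your first batch to check ICSI alone through to blastocyst, since rabbit ICSI could be your real bottleneck. Afterwards, keep about five controls per session.
3. Remove spindles in 5 to 7.5 µg/ml cytochalasin B at about 38°C, four or five eggs at a time. Polarized light helps, if available, because rabbit cytoplasm is dark.
4. Dip each karyoplast in HVJ-E for about ten seconds and place it firmly against the cytoplast, away from the polar body. Start with the reconstituted stock and dilute if you see lysis.
5. Check fusion at 30 minutes, wash thoroughly and allow 30 to 60 minutes of recovery before ICSI. Prepare sperm beforehand and inject each group as it becomes ready, so the eggs don't age.
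6. Select zygotes with two pronuclei and a second polar body. In the pilot, leave a few fused eggs uninjected to check for unwanted activation. If they activate, shorten the recovery. In mice, injecting first and exchanging spindles immediately may help, but results vary between labs, so compare both orders in rabbit before adopting it.

Electrofusion is the fallback if fusion stays poor after two or three sessions. Have the generator's output checked, use calcium-free mannitol or sorbitol medium, and start around 1.5 kV/cm with one 20 microsecond pulse, increasing only as needed. Inject promptly after fusion. I'd skip PEG, whose toxicity and variability would take too many eggs to work out.

Expect perhaps a few blastocysts from a good session, with only some yielding lines. Get derivation working on naturally fertilized embryos first, so that you aren't learning it on your reconstructed ones.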